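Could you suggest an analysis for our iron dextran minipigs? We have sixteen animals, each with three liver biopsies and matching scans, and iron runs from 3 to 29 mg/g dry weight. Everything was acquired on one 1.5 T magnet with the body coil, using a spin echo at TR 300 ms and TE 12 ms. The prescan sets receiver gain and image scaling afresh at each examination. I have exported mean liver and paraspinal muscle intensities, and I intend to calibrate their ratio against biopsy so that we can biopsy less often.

Your prescan resets gain and scaling at every examination, so the same liver could give quite different raw numbers on two visits. Go ahead with your ratio.

Dividing by muscle can cost precision when one scanner runs with constant settings, particularly at short TR and iron below about 34 mg/g. There it contributes muscle's variability while cancelling almost nothing, and plain liver signal is the better starting point. Your images have a changing scale factor shared by both tissues, which is exactly what division removes.

1. On a central slice, check that each liver region covers about 10 × 10 mm, clear of vessels and artifacts, with a matching muscle region on that slice.
2. Calculate R = liver mean/muscle mean.
3. Fit ln(iron) = a + b × R in a mixed model, with a random effect for animal and residual variance that can change with R.
4. Estimate iron as exp(a + b × R).
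5. Withhold each pig in turn, refit, and plot its percentage differences from biopsy.

Recheck the calibration before using another magnet, since even ratios can differ between scanners.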